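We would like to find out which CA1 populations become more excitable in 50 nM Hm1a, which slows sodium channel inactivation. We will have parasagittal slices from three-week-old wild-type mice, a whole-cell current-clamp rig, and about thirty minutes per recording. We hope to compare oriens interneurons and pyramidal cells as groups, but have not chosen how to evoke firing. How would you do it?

The open choice is where, and how hard, to push a system that has a threshold. A modest change in gain shows best when the test signal travels through the amplifying parts and arrives on the edge of success. A strong signal introduced further along may give the same output either way.

In these neurons the dendrites probably supply that gain. The customary one-second somatic step can yield unchanged firing rates in Hm1a, which would make a responsive population look unaffected.

I would therefore use single synaptic shocks, start at about 50% spike probability, and keep the stimulus constant. Hold cells near −60 mV using at most 50 pA, and leave out synaptic blockers. Adjust Schaffer collateral stimulation for each cell to obtain four to six spikes from ten shocks at 1 Hz. Wash in Hm1a and deliver the identical shocks again, following the same timetable in separate vehicle recordings.

Take the change in spike probability as your main outcome. Although NaV1.1 is enriched in interneurons and inhibition is intact, expect it to increase in both of your populations.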